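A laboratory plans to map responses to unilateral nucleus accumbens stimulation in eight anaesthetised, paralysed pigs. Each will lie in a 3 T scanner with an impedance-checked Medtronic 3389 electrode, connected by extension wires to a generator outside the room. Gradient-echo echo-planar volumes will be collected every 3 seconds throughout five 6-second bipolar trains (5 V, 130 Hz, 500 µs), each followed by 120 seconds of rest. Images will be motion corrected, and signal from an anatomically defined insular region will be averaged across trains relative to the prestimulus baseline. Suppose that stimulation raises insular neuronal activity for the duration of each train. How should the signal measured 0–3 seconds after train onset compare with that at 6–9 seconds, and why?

Let's draw a six-second block of neuronal activity and ask what the scanner sees. Gradient-echo imaging reports changes in deoxyhaemoglobin, and our usual response curve comes largely from awake human cortex. It relies on arterioles dilating after neuronal activity, with blood flow rising more than oxygen consumption. That takes a second or two to become visible, and the response to a brief event peaks roughly five seconds later. Pig cortex has the same vascular machinery, so we expect a similarly delayed curve.

Does anaesthesia remove that property? It can shrink and slow the response, particularly with deep volatile anaesthesia or poorly controlled carbon dioxide. To erase our comparison, though, it would have to nearly abolish coupling or delay the onset beyond about nine seconds. In a stably ventilated animal, a shift of a second or two is more plausible, and that leaves the order intact. Paralysis doesn't block vascular smooth muscle, and it helps by suppressing movement.

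We might also wonder whether the electrode produces an immediate signal change. Its susceptibility artefact is mostly static and concentrated around the lead, while bipolar current is confined near the contacts. It is unlikely to mimic a response in an insular region clear of the signal void. Our timing also works: three-second sampling separates the windows, and 120 seconds of rest allows recovery between trains.

So we expect the signal at 6–9 seconds to be clearly higher than at 0–3 seconds. The early volume should be near baseline or only slightly raised, because the vascular response has barely begun. The later volume should be at or approaching the positive peak, roughly a fraction of a percent to a few percent above baseline. Although stimulation has just ended, the increased flow is still washing out deoxyhaemoglobin, lengthening T2* and brightening the image.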